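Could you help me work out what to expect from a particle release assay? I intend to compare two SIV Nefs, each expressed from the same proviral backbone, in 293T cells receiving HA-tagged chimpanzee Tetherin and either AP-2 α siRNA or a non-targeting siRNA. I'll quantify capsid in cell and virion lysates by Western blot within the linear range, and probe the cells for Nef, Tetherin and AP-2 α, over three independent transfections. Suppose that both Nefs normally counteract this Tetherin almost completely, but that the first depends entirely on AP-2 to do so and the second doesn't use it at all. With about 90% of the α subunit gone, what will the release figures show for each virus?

Release is best expressed as virion capsid divided by total capsid, comparing each virus with its own non-targeting control.

If the blots looked right but the first virus seemed AP-2 independent, the hidden cause would be residual AP-2 sustaining Nef activity. The remaining tenth would have to do nearly the whole job against transfected Tetherin. That is unlikely, since depletion this deep usually impairs AP-2-dependent uptake substantially, although partial antagonism may survive.

Conversely, the second virus could falsely appear dependent if knockdown slowed Tetherin's own internalisation, raising surface levels in a way that a lysate blot would miss. The increase would have to overwhelm a Nef that normally counteracts Tetherin almost completely by another route. A small dip is plausible, but a collapse matching the first virus is not likely.

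With non-targeting siRNA, both viruses should therefore release efficiently. After α depletion, release of the first should fall markedly, roughly severalfold, towards the level expected without Nef, though probably not all the way. Its virion capsid will drop while cellular capsid holds steady or rises. Release of the second should remain close to its control value.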